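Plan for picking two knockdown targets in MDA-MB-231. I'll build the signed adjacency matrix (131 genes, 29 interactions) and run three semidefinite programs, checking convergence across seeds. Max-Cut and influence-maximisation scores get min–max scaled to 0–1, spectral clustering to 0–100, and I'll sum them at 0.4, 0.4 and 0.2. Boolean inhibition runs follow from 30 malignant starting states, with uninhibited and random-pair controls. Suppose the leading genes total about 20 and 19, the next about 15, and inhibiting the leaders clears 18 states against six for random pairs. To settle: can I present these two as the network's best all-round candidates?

No. As calculated, these two are the spectral clustering leaders, and the total says almost nothing about all-round performance.

I first wondered whether the choice of 0.4, 0.4 and 0.2 decides the winners, but modest changes to those weights would do very little, because the mismatched scales overwhelm them. Spectral clustering contributes up to 20 points, whereas Max-Cut and influence maximisation contribute at most 0.8 together. Totals of 20 and 19 therefore require spectral scores above roughly 90, against about 71–75 for the next gene. That gene could score perfectly on both other measures, with the leaders scoring zero, and still not close the four-point gap. Convergence across seeds would only show that this ranking is reproducible.

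On a common 0–1 scale, the leaders' spectral advantage over that gene would be worth only about 0.03–0.06, which the other two scores could easily overturn. The same pair might still win, but these totals cannot show that.

Clearing 18 of 30 states against six shows that the pair beats random pairs in the Boolean model. It does not show that they beat other strong candidates, especially since 29 interactions leave at least 73 of the 131 genes unconnected, making random pairs an easy comparison.

I will rescale all three scores to 0–1, recompute the ranking, check its stability under nearby weights, and run Boolean inhibition on the new leading pairs alongside this one before choosing knockdown targets.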